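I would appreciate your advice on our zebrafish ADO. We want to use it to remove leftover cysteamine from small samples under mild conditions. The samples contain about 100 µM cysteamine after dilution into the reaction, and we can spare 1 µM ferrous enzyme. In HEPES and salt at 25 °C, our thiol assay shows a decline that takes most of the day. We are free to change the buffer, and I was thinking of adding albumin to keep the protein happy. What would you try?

Leave out the albumin and try concentrated glycerol. Bovine albumin inhibits mouse ADO, and so do sucrose and PEG-200, whereas 55% glycerol makes that enzyme roughly seven times faster on dilute cysteamine. It seems to steer the substrate into binding the iron by both ends, which is the productive arrangement. The evidence is narrow and does not extend to fish, so treat your first run as a test.

1. Prepare 1 mL reactions containing 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Include no glycerol in one, 500 µL of 80% glycerol in another, and 688 µL in the third. These give 0, 40 and 55% by volume. Low levels are hardly worth a tube, and higher ones are unexplored.

2. Correct for glycerol in the enzyme stock and top up with water, reserving room for the additions. At 55%, enzyme and sample must fit within 222 µL. Check separately any reductant or chelator your samples carry.

3. Stir until uniform and bring to equilibrium with air at 25 °C. Continue aerating gently, because oxygen transfer will be slower.

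4. Add ADO, followed by fresh cysteamine to 100 µM, and measure initial rates. Pair each mixture with one lacking enzyme, as thiols also oxidize unaided.

5. Confirm that the lost thiol becomes hypotaurine. If you use mass spectrometry, dilute the samples and calibrate for each glycerol content to correct for altered ionization.

6. Take the fastest condition and set the incubation time. Well below KM, v = kcat[E][S]/(KM + [S]) gives a half-life of 0.693/((kcat/KM)[E]), using the ferrous concentration. Five half-lives remove about 97%. For a mouse-like enzyme, allow about two hours at 55%, compared with half a day in plain buffer.

Use that same percentage for every subsequent batch so that your timing remains valid.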